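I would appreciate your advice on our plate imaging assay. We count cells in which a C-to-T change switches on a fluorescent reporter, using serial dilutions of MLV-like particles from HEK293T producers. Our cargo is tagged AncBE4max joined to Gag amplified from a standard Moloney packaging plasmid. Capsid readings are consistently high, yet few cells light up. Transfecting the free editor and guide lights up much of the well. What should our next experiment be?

High capsid readings with few fluorescent cells can arise when producers release plenty of particles containing little editor. The helper assembles particles unaided, while cargo depends on translation of the long Gag fusion. Native Gag codons can limit that supply, and transfecting free editor bypasses the problem. Your microscope sees the same dark cell whether the enzyme was scarce or ineffective, and adding more underloaded particles may simply saturate uptake.

First, and most importantly, replace the fusion's Gag with a human codon-optimized segment encoding the same protein. Everything else stays, including the editor, tag, cleavage site, export and localization signals, and Gag-Pol helper.

Second, produce the original and replacement on the same day. Give each 75 cm² flask 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid.

Third, run a tag or Cas9 ELISA alongside a p30 ELISA, and divide editor by p30 to assess loading independently of yield. Calculate particles as 0.2 × p30 molecules / 1,800. This assumes that a fifth of p30 is particle-associated and that each particle contains 1,800 copies.

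Fourth, image a dilution series of each preparation. Follow this by sequencing several genomic targets at a matched particle dose, comparing the versions within each target, since one reporter represents only one site.

Finally, read loading and editing together. A rise in both identifies supply as a limit. Unchanged loading calls for checking fusion expression and varying the fusion-to-helper ratio. Better loading with equally dark wells directs you to guide loading, cargo release, uracil repair or the deaminase.

Roughly doubled cargo is a reasonable hope, with editing gains that vary by site. The evidence extends to very few cell types, so let your paired preparations decide, and state the formulation alongside any efficiency you quote.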